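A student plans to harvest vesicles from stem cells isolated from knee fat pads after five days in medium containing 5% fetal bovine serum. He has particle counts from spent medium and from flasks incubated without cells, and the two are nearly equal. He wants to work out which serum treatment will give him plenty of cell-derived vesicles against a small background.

Most people would first try 100 kDa ultrafiltration. However, total particles equal background plus cell number times output per cell. Ultrafiltration shrinks the background but strips growth factors, so cell number can lag, even in 10% serum with normal viability.

The treatment must therefore spare protein. Polyethylene glycol (PEG) lowers background comparably while preserving around fourfold more. Combine four volumes of serum with one of sterile 50% w/v PEG 6000, chill overnight at 4°C, and centrifuge for 30 minutes at 1,500 × g. Supplement medium with 5% sterile-filtered supernatant. Because validation is sparse, confirm five-day proliferation against untreated serum.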